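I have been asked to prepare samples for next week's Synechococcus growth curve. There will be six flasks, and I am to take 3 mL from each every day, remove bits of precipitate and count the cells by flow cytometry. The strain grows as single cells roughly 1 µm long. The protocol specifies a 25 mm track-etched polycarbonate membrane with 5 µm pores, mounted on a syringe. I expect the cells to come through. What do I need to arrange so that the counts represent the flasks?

The step worth a moment's thought is the prefilter, since I will be counting downstream of it. I know that a rating well above cell size can mislead. Cartridges rated at 20 µm lose a third to a half of cultured Synechococcus, whether they are spun-bonded or pleated, possibly through trapping among the fibres. If I were scaling up to a cartridge, I would begin with 35 µm pleated polypropylene and compare final recovery with that from a membrane.

But this protocol uses a 5 µm track-etched membrane, and there is no cartridge anywhere in it. That membrane lets nearly all of these cells through. It is the very filter I would use as my reference, and 3 mL is well within what a small disc can handle. So the job needs only ordinary care.

1. I will set out six clean holders, syringes and labelled tubes each day, with a fresh membrane for every flask to prevent carryover.

2. I will seat each membrane flat and check the seal, so that precipitate cannot slip around the edge.

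3. I will swirl each flask and withdraw 3 mL aseptically, at the same point in the light cycle every day.

4. I will press the sample through gently into its tube, replacing the membrane if it resists.

5. I will dilute dense samples in particle-free medium to bring them within the cytometer's counting range, and run a blank of that medium.

6. I will count promptly, gating on scatter and pigment fluorescence. Cell density is the number of gated events divided by the volume analysed, multiplied by the dilution factor.

I see no reason to use a coarser filter, set up a recovery comparison or apply a loss factor. I will order a box of the 5 µm membranes and follow the protocol as written.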